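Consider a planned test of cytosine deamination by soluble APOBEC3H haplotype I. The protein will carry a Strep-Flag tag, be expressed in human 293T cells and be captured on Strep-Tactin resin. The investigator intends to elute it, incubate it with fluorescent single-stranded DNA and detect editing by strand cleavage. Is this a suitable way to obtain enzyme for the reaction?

Elute with 2.5 mM desthiobiotin and assay the soluble protein as intended. Eluates mislead when haplotype I is made as a glutathione S-transferase fusion in Sf9 insect cells. That preparation shows activity on fresh glutathione beads and none detectable after release, so it is assayed bound. Here the protein is the Strep-Flag form from 293T cells, which is known to be active after elution. Haplotype I accumulates to fairly low levels in these cells, so concentrate it as needed and proceed with the eluate.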